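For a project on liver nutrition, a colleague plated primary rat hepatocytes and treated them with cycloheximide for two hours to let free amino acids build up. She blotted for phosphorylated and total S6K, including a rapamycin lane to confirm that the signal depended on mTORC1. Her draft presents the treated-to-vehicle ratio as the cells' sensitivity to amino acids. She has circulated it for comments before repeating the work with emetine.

Replace the emetine repeat with amino acid starvation and refeeding. Remove amino acids for 50 minutes, then return them, with glutamine, to standard medium levels in a warmed, pH-neutral solution. Glucose and any serum, which should be dialyzed, must stay constant. After 10 minutes, compare the phospho-T389 to total S6K ratio against mock-treated starved hepatocytes.

The draft overlooks that a translation block also drains short-lived inhibitors of mTORC1. The GATOR1 subunit NPRL2 halves about every 15 minutes in its tagged, overexpressed human form, so little might survive two hours. Emetine would prevent its replacement too, and rapamycin removes the signal whichever explanation holds. A proteasome inhibitor offers no clean rescue, because it moves NPRL2 into the nucleus and reduces amino acid recycling.

How much this inflates her ratio is unknown, and native rat NPRL2 could be longer lived. She can check by following it with a validated antibody during treatment, alongside amino acids and phosphorylation. Meanwhile, the draft should claim only that the cells respond to inhibited translation.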